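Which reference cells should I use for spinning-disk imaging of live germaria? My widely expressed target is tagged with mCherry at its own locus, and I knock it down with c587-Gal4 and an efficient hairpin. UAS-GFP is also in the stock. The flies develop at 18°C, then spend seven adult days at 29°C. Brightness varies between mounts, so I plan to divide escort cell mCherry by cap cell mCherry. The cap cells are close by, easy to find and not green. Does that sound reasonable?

That ratio could make a good knockdown look feeble, because its denominator is likely to fall too. Expect c587 RNAi to reach cap cells along with escort and early follicle cells, even after development at 18°C. Gal4 levels below those needed for visible GFP probably suffice for silencing, and larval driver activity may contribute. Imaging a live tag changes none of this.

Use germ cells as your reference, provided they express the fusion. Subtract background, divide each somatic cell type's signal by the germ cell signal at a similar depth, and then divide by the equivalent ratio in no-hairpin controls kept on the same schedule. Do this separately for cap cells, identifying them by shape and position at the base of the terminal filament.

Confirm the pattern with another hairpin, and image some females before warming them. Gal80ts can limit developmental silencing, but it will not block weak adult activity at 29°C.

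The evidence comes from qualitative staining of few proteins, and a stable fusion might persist, so let your cap cell measurement settle it.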